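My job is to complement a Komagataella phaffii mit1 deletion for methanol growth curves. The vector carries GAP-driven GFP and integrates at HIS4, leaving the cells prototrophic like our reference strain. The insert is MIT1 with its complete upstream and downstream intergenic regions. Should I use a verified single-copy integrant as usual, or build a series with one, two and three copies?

A histidine requirement could skew the curves, but both strains will be prototrophic.

Seeing GAP beside an inducible activator makes me pause, since a constitutive promoter can undersupply a protein whose production normally surges. One GAP-driven MIT1 copy gives weak target expression and slow growth on methanol. Two recover growth but not the concentration response, so that design calls for titration against induced native levels, with formaldehyde measurements.

All of that requires MIT1 to have lost its own promoter. My insert includes the whole upstream region, and GAP drives only GFP. Methanol will therefore still induce the activator, and this is the very control that a dosage series would be judged against. I'll take the single-copy, native-promoter integrant and run the curves as usual.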